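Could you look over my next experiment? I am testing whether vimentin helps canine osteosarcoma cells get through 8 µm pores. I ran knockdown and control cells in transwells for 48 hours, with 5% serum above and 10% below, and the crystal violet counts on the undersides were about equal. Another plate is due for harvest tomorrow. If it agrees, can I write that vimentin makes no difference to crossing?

Count tomorrow's lower wells first. Knockdown may weaken anchoring, so extra cells could cross and fall off without changing your stain. Whether your line does this needs measuring.

Lift the inserts gently, pellet the lower medium, and count viable cells. Fix the floors with 70% ethanol, rinse gently twice with PBS, and count about eight random fields. Scale floor and membrane means separately by surface area over field area. Report underside, floor, and floating totals, and compare their sum between groups, checking that growth or death does not explain any difference.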